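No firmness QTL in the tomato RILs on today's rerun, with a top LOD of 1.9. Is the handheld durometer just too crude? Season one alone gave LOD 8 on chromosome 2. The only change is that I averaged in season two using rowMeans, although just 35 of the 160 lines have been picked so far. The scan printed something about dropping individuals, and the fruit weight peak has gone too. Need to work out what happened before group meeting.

The averaging is almost certainly the problem, since the same durometer gave you LOD 8. By default, rowMeans returns NA if either season is missing, so the 125 unpicked lines lost their phenotypes and the scan ran on 35 at most. That explains the message about dropped individuals and, if you averaged weight the same way, its missing peak too.

1. Run sum(!is.na(x)) on the averaged firmness and weight columns, with x as the column. A count of 35 or slightly fewer confirms it, and the warning should report about 125 dropped.
2. Rerun season one alone with today's script. The chromosome 2 and fruit weight peaks should both return.
3. Scan season one using only those 35 lines. The peak should collapse, showing that sample size is enough to explain it. LOD scales roughly with line number, and 8 times 35/160 is 1.75, very close to your 1.9.
4. If the count is near 160, or season one no longer gives its peaks, check whether adding season two shuffled phenotypes against genotypes. Rejoin the original files by line ID.

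Don't just add na.rm = TRUE. That restores the lines, but any overall season difference then shifts only the 35, which are probably the earliest ripening and so not a random sample. Centring each season on its own mean has a similar flaw. When picking is finished, scan each season separately, then combine them using line estimates from a model with line and season effects, and rerun 1,000 permutations for the threshold.

For group meeting, show the season one scan. You can say that there is a firmness QTL on chromosome 2 at LOD 8, and that season two, with 35 of 160 lines picked, is too incomplete to test it yet.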